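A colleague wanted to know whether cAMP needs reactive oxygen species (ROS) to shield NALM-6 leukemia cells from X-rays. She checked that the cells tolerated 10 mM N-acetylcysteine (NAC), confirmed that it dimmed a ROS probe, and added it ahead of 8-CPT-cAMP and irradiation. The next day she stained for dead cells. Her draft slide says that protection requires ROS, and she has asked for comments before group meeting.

The tolerance check covered NAC by itself, whereas the decisive wells also contained 8-CPT-cAMP. In B-cell precursor leukemia, that pairing triggers apoptosis with no X-rays at all. At her NAC dose with 100 μM agonist, she should expect to lose a third or more of the cells in a day, enough to mimic abolished protection. The dimmer probe offers no reassurance, since this killing appears separate from scavenging: ascorbate removes ROS without causing it.

She should hold the slide and redo the work, as background subtraction cannot repair it.

1. Replace NAC with 100 μM ascorbate for one hour, add 100 μM agonist, and irradiate 45 minutes later.
2. Include vehicle, each compound and the pair, duplicating all four without irradiation.
3. At 24 hours, read the unirradiated pair first. Reject the scavenger if death clearly exceeds that with either compound.
4. Otherwise, compare how much the agonist reduces 1 − (irradiated viability / matched unirradiated viability) with and without ascorbate.

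If ascorbate lowers ROS and protection survives, the evidence goes against her slide.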